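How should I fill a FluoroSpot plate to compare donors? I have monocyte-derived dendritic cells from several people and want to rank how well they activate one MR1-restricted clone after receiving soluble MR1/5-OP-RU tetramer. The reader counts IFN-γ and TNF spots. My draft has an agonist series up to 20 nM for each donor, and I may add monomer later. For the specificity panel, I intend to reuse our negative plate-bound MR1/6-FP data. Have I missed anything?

A negative result on a coated surface does not guarantee a negative result with dendritic cells. Coating tests whether T cells recognize the complex directly, whereas dendritic cells internalize it and can present its cargo themselves. In their company, 6-FP tetramer can produce a baseline that turns upward at the highest doses. Your old panel could therefore make the response look more specific than it is, whichever reader counts the spots.

The essential change is to give every donor a full 6-FP series, matched to the agonist from well under 0.1 pM up to 20 nM. Add wells holding only that donor's cells and the clone to define background. Draw the control curve for each cytokine. The upturn has been described with one clone only, so let your own wells tell you whether and where it occurs. Any single-dose comparison belongs where 6-FP is still at background and the agonist signal is clear but short of its ceiling.

For ranking, fit spots = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope, and compare the half-maximal doses (EC50) by an extra sum-of-squares F-test. Values around 0.2–1 pM are a reasonable starting expectation. If a control has no plateau, quote the dose at which it departs from background. When you add monomer, count each tetramer as four ligands, assuming that all sites are filled.

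Should the control climb, run that stock plate-bound again, omit the dendritic cells from some wells, and compare anti-MR1 with its isotype control. Use several tetramer doses, because blocking moves the agonist curve about thirtyfold and may be invisible at saturation.

To demonstrate 5-OP-RU transfer, check that knocking out MR1 in presenting cells abolishes activation, that wild-type MR1 restores it, and that a mutant unable to present 5-OP-RU does not. This would neither explain a 6-FP signal nor establish 6-FP as an agonist.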